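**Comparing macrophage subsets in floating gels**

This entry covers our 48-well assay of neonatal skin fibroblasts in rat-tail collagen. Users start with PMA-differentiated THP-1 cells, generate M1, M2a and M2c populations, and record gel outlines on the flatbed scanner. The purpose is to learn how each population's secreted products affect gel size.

Treat gels with defined replicas of each population's first-day secretions.

1. Measure cytokines in the 0–24 hour supernatant, because sampling after a medium change misses the brief M1 burst and can conceal subset differences.
2. Match those concentrations with recombinant factors in fresh medium. Exclude polarising agents, which can shift compaction independently.
3. Return the agents to one portion and test it against the original supernatant. A discrepancy suggests that ingredients or active doses need correcting.
4. Once they agree, compare the agent-free replicas. Restrict conclusions to their ingredients, since other secretions are absent.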